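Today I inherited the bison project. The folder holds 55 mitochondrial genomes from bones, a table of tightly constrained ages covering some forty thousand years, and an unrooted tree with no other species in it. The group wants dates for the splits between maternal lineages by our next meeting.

I know the tip ages but not the root, so rooting is my biggest decision. I could use rtt and then node.dating, but root-to-tip regression counts shared branches repeatedly as though they were independent evidence. If it picks wrongly, branches get stretched or squeezed into times their mutations don't support, even with a perfect clock. TreeTime's regression rooting carries the same risk.

So I need a program that searches for the root while dating: BactDating, treedater or LSD. I'll rescale the branches to substitution counts, express ages as dates running forward in time, and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Support for this preference comes from simple simulations over short periods, so I should check the fit on these bones. DiagnoDating can simulate substitutions along my dated tree and compare the branch lengths' mean, variance, maximum and internal fraction with the real ones, with false discovery rate correction. If that fails, I'll look at the oddest branches and think about uneven rates or structured herds. If it passes, the dates are still not guaranteed.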